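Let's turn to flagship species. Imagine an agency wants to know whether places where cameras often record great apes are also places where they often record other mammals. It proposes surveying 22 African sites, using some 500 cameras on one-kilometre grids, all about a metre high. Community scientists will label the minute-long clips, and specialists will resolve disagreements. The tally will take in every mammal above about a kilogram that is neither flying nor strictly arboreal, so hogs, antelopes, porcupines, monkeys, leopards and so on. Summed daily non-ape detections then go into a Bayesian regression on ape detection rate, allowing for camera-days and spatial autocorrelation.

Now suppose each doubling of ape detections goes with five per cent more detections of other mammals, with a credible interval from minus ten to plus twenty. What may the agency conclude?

We may conclude that the survey gives no clear evidence that places with more ape detections have more detections of other mammals. Our best estimate is a small increase, but a doubling of ape detections could plausibly accompany anything from a ten per cent fall to a twenty per cent rise. We have therefore left room for no relationship, a modest negative one or a useful positive one.

We might wonder about including monkeys, since a camera a metre high misses what they do in the canopy. To change our answer, their visits to the ground would have to supply a large share of the tally and vary systematically with ape detections. But strictly arboreal species are already excluded, and animals that seldom descend add few records to a sum that will be dominated by antelopes, hogs and other ground users. The camera height and species rule are also the same everywhere. Moving a few borderline climbers on or off the list would scarcely shift the slope, so we can keep the tally as a fair measure of what the agency asked about, which is how often cameras record other mammals.

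On this result, we would advise the agency that frequent ape records have not been established as a guide to frequent records of other mammals. If it wants to find places with many of those, it should use their detection rates directly.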